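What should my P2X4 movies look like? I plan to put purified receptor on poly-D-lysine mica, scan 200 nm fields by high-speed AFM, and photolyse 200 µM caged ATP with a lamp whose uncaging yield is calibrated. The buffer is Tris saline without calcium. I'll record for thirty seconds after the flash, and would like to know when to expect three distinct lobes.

Best answer: People will ask whether your flash releases any ATP, but your calibration covers that.

I would look at how firmly the specimen is held. Whatever immobilises a flexible molecule may also resist its internal movements, and a layer of opposite charge can draw its ligand away. Your polylysine could do both, to the subunits and to ATP respectively. That is probably why P2X4 on it needs roughly 1 mM ATP and several minutes or more. Expect beautifully steady particles with little or no change in thirty seconds, easily mistaken for a failed purification.

To catch the response, loosen the attachment. Soak uncoated, freshly cleaved mica in 1 M KCl with 10 mM Tris-HCl, pH 8.0, for half an hour, rinse into your buffer, and adsorb the receptor. There, look for lobes within about a second and wider separation by about five, though not in every particle. The movies will be jumpier, so find the particles frame by frame and average around ten, aligned, for each moment after the flash.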